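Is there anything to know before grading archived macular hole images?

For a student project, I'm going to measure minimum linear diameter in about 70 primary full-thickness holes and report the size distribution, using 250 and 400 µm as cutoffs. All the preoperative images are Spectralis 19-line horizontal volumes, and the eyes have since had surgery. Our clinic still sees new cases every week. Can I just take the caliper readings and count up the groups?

You can, provided you describe them as horizontal measurements. That pattern averages about 50 µm below radial scanning, and roughly 20% of holes end up in a different group. A second grader would share the same scan bias.

For each archived eye, measure the narrowest gap on the widest section, parallel to the pigment epithelium and avoiding any operculum. Report the raw number and the mode, and flag holes just under either cutoff as possibly larger. Don't simply add 50 µm, because the difference varies widely and no fixed correction has been validated.

If you want an adjusted estimate, have 10 to 20 new cases scanned both ways. For the radial reading, center 24 sections on the hole manually and take the narrowest gap in the widest one. Plot radial minus horizontal against hole size. If the difference is similar across eyes and sizes, try adding your own mean difference and show that as a rough estimate beside the raw counts. If it scatters widely or changes with size, present only the raw counts with your flags.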